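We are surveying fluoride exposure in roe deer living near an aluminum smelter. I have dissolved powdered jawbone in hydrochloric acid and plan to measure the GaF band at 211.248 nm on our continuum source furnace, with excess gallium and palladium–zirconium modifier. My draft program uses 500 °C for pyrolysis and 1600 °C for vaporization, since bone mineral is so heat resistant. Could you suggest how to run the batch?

Bone mineral is mostly calcium phosphate, so your solutions contain two interferents that both worsen with heat. Calcium can lower recovery by something like 20% at 1600 °C, probably through CaF formation, yet have little effect at 1300 °C. Phosphate raises readings through spectral overlap. You cannot count on the two canceling.

Keep your pyrolysis step, but reset vaporization. Run a bone solution and a standard across 1000–1600 °C and adopt a temperature just beyond peak response, probably 1300 °C. Calcium tolerance is poorly established at high loads, so compare fluoride standards with and without bone-level calcium and phosphate.

Bring samples to about 0.1 mg/L fluoride, which also eases suppression by the acid. Measure integrated absorbance for a blank, the sample and an equally diluted portion with 0.1 mg/L added. The diluted concentration is 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample).

Some phosphate overlap can survive both cooling and spiking. If the background looks crowded, dilute further as the blank allows, and verify several solutions with a fluoride electrode.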